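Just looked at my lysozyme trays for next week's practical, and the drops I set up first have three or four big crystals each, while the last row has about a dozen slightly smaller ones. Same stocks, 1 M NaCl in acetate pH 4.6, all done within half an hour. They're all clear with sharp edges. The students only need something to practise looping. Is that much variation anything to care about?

No, that's normal for lysozyme, and clear crystals with sharp edges are just what you need. Nucleation is very sensitive to small differences in mixing, dust, temperature and how long a drop sits before sealing. More nuclei share the same protein, so the crystals end up smaller.

Keep the trays sealed at the temperature they grew at, since warming can dissolve the crystals. Start the students on the last row, where there are plenty to spare, with loops about the size of the crystals. Have some reservoir solution handy, as open drops start drying within minutes.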